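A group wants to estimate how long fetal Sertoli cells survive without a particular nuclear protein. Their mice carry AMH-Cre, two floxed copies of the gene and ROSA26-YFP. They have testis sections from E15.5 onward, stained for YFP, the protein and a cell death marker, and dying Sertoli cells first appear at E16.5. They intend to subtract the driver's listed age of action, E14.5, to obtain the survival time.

Let R be the age at excision, L the time needed for existing RNA and protein to decay, and D the age at death. Protein disappears at P = R + L, so survival without it is D − P.

A sample showing deletion at age T establishes only that R ≤ T. A listed date is therefore an upper bound, set by when someone looked. With this driver, labeling can be essentially complete by E12.5 and protein gone about a day later, so subtracting E14.5 could underestimate survival.

A lower bound requires a negative sample. Collect E11.5, sexed by PCR, then E12.5, E13.5 and E14.5. Score the YFP-positive fraction of Sertoli cells, the protein-negative fraction of labeled cells, and cell death. If protein is last present at age a and first absent at b, then a < P ≤ b, and survival lies between D − b and D − a, widened by the sampling uncertainty in D.

E11.5 is not a proven negative, L depends on the target, and labs disagree on timing, so measure these bounds locally.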